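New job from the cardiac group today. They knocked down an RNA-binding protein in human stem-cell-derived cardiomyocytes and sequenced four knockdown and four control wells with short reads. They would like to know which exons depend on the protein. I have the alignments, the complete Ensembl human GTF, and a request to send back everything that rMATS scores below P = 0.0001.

I should verify both paths of every hit before sending it. rMATS makes templates from Ensembl's isoforms, including ones these cells lack, which can swell the list with real events and nonexistent ones alike. Even their cutoff can pass the latter, since it only tests changing counts. I will rerun the same alignments with isoforms supported in either group and flag the Ensembl-only calls without discarding them. Lacking long reads, I will pool all wells and require split reads at each defining junction, counting a cassette's two inclusion junctions separately. That filter is unvalidated, so key exons need RT-PCR.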